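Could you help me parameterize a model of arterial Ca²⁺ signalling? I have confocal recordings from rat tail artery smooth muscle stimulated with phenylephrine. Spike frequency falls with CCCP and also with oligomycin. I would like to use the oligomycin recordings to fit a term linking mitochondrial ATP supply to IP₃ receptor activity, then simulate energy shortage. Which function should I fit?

Hold off fitting, because your ATP term could absorb an oxidative effect. Oligomycin can suppress spiking by raising reactive oxygen species (ROS), while CCCP may act through depolarization.

Repeat vehicle and both drugs with and without the mitochondrial antioxidant MitoTEMPO (10 µM), measuring total ROS and superoxide. Compare inhibition, 1 − after/before, using animals as replicates. If ROS rise and only oligomycin's inhibition shrinks, model two separate pathways. Fit ATP dependence only against measured ATP. Reports of this effect are mixed, so let your own arteries decide the model's structure.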